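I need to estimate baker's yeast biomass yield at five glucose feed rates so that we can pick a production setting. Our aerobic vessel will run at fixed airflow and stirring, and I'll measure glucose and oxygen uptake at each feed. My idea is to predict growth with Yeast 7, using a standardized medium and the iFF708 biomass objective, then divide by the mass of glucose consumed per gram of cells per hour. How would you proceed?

Rising feed with fixed aeration pushes your glucose-to-oxygen uptake ratio upward. At high ratios, a heavily used loop through mitochondrial aspartate transport inflates Yeast 7's growth even with both uptakes constrained, so your fastest feeds would get flattering yields.

Give that single reaction, r_1117, bounds of (0, 0). Put off any ATP maintenance tuning, which doesn't close the loop. At each feed, impose both measured uptakes, maximize growth and divide as you planned. Choose your production setting from the five yields calculated with the reaction closed.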